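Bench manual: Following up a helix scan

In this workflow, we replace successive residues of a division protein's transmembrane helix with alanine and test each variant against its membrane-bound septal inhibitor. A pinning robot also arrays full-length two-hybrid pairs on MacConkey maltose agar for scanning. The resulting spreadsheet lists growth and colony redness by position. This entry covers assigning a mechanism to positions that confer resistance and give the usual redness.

Image the inhibitor in every resistant variant, and repeat the array with its localizing segment, before assigning a mechanism. Full-length pairs may stay red after recruitment is lost, however carefully they are scanned.

1. Build each replacement into the native gene, so that no wild-type protein can attract inhibitor.

2. Record the share of independently labelled division rings that contain fluorescent inhibitor. This is the decisive measurement. Blot the fusion too, because cleavage or low abundance also empties rings.

3. Trim the inhibitor to a stable segment that localizes unaided. It need not inhibit, since targeting and inhibition are separable. Skip step 4 if none qualifies.

4. Pin segment and full-length pairs side by side to reveal concealed defects. Verify decreases by co-immunoprecipitation in the native host, because redness does not measure affinity.

5. Measure cells without inhibitor, since shortness suggests activation.

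Enter "impaired recruitment" when localization disappears, segment binding falls and length is normal. Investigate activation or tolerance when recruitment remains or cells are short. Precedent is slim, so include wild-type controls throughout.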